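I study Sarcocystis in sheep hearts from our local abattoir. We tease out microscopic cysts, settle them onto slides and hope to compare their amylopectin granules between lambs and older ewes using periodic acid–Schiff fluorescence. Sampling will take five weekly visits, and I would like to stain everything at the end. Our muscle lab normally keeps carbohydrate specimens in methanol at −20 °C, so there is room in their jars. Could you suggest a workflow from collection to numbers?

I would change how the slides wait. Your colleagues use alcohol because muscle glycogen can wash out, whereas amylopectin forms insoluble granules. In the related parasite Toxoplasma, fixing and keeping cysts in cold methanol leaves trends visible but reduces fluorescence, making stores seem poorer than they are. Applying that to Sarcocystis is an inference, so include a check.

1. Most importantly, fix each visit's slides in 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes, then leave them submerged in PBS at 4 °C. Do not move them into the methanol jars afterward, since that combination has not been shown to be harmless.

2. Divide a practice preparation three ways. Compare brief PBS storage with five weeks in PBS, because the safe duration is unknown. Fix and store the third portion in methanol to see whether your species dims, and keep its values out of the main dataset.

3. On spare slides, try Schiff reagent at 1:4, 1:10 and 1:20 in tap water. Use 1:10 unless another dilution separates faint and bright cysts better.

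4. The night before staining, leave one slide at room temperature with 10–25 units of amyloglucosidase in citrate buffer at pH 4.6, and another with buffer only. Digestion should remove most fluorescence. The enzyme also digests glycogen, so exclude adhering muscle from your measurements.

5. Rinse all slides three times in tap water. Give them exactly 5 minutes in 0.5% periodic acid and exactly 10 minutes in diluted Schiff reagent in the dark, then rinse ten times.

6. Photograph the central plane of roughly 30 randomly chosen cysts per age group, across several animals, at one red-channel exposure below saturation. Trace outlines from transmitted-light images unless you have validated a wall label.

7. Sort pixels into background, low, intermediate and high bins, starting with 8-bit boundaries of 10, 25 and 50. Adjust these once, divide each count by the cyst's total pixels, and compare lambs with ewes.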